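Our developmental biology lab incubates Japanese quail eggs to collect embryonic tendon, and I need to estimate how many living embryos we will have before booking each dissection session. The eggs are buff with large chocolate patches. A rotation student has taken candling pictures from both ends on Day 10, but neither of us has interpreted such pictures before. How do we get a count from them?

Count the eggs whose air space, viewed at the broad end, has a sharply drawn rim. An indistinct rim suggests death or infertility. Counting only eggs with visible vessels, as you might with chickens, risks an underestimate because those patches can cover fine detail. The rim cue is borrowed from ibis, and its timing may differ in quail, so treat your first count as provisional. Write down your calls, keep every egg, and compare them with what you find at dissection. If living embryos often had indistinct rims, try photographing later.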